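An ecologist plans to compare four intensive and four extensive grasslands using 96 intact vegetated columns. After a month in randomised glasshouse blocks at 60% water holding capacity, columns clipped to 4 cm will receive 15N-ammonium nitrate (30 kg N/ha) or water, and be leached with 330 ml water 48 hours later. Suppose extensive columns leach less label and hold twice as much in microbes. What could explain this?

Let's follow the label down the column. We add 3 g N per square metre, roughly 30 mg per kg in the top 10 cm, and it first mixes with native mineral nitrogen. If intensive soils hold more of that, their microbes could take up equal nitrogen but less label. To explain a twofold gap, though, we would need an excess about as large as the dose itself, which is unlikely after a month of plant uptake.

Could that month have erased the field differences or created new ones? It will shift nitrate pools and activity, but organic matter, established roots and much of the microbial biomass reflect years of management. In intact, vegetated columns treated alike, we should expect the ranking to survive.

Over the next 48 hours, ammonium can bind to exchange sites, nitrify, or enter roots and microbes. Nitrate can be taken up, stay dissolved or denitrify, although gas loss should be modest at this moisture. The 330 ml then displaces part of what remains dissolved, so we compare the mass of label leached, allowing for drainage volume. Finally, if we measure microbes by fumigation and extraction, the unfumigated sample corrects for leftover mineral label, and removing roots limits their contribution. Incomplete extraction affects both groups and is unlikely to differ twofold.

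The likeliest explanation is therefore greater microbial immobilisation under extensive management. These grasslands tend to have more roots, more carbon relative to available nitrogen, and a larger, often more fungal, microbial biomass. Those microbes capture the added nitrogen before it can leach, with root uptake probably helping. We can divide microbial label by biomass to distinguish more microbes from hungrier ones, and compare the extra label in microbes and plants with the reduction in leaching to see how much each sink contributes.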